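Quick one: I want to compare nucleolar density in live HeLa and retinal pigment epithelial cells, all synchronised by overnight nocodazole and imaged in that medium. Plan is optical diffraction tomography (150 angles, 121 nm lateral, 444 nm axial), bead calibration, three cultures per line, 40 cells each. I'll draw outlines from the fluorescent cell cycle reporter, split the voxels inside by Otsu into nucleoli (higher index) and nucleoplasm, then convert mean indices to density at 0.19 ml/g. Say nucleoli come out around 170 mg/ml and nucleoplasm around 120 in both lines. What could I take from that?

The overnight nocodazole is what stops me. It arrests cells in prometaphase, when the nuclear envelope has broken down and the nucleoli have disassembled. Since you're imaging in the drug, the arrested cells will have neither nucleoli nor a separate nucleoplasm, and the reporter will have spread through the cell, so your outline will be roughly the whole rounded cell.

Otsu will still return two classes, because it splits any histogram you give it. The higher one would be whatever is densest, probably some mix of condensed chromosomes, organelle-rich cytoplasm and lipid droplets, and the lower one would be the remaining mitotic cytoplasm. Values of 170 and 120 mg/ml could look entirely believable, and neither beads nor replicates would reveal the mislabelling. Some cells may never reach mitosis or may slip out of it, but they would be a selected, drug-stressed subset, probably differing between the lines.

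So those numbers would tell you only that the two lines give similar high and low index classes under nocodazole. You couldn't conclude that their nucleolar densities match.

I'd drop the drug and use the reporter to pick interphase cells of the same phase from asynchronous cultures. If you need synchrony, do a shake-off, wash out, and wait roughly four to six hours for flattened G1 cells with re-formed nucleoli. Then confirm in a few cells that the Otsu mask matches a marker such as nucleophosmin.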